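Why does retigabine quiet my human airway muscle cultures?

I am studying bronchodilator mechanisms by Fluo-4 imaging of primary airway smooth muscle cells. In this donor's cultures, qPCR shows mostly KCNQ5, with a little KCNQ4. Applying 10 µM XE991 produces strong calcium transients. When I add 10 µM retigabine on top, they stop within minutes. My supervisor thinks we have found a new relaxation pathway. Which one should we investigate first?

The detail that stands out is KCNQ5 dominance paired with just 10 µM XE991. The IC50 is around 1–5 µM for Kv7.1–7.4 but around 60 µM for Kv7.5. Expect something like half the current through Kv7.5-containing channels to survive. Retigabine can amplify that beyond the predrug level, although it does little for blocked Kv7.4. Your strong transients do not prove full inhibition, since a partial loss of potassium current can bring cells to threshold.

Before choosing a new pathway, I would do the following.

1. Support the qPCR with immunostaining at the passage you image, because subunit composition can shift in culture. Do not rank subunits by the brightness of different antibodies.

2. Estimate the unblocked fraction with u = 1/(1 + concentration/IC50). For Kv7.5 this gives about 0.86, which runs high, so substitute measured inhibition when you can.

3. Multiply u by retigabine's fold enhancement at the relevant voltage. A product near or above one predicts reversal through Kv7. If half remains, doubling it is enough.

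4. Do the most important check, which is to voltage clamp in vehicle (Iv), XE991 (Ix), and XE991 plus retigabine (Ir). Compute (Ir − Ix)/(Iv − Ix), where one means complete rescue. Run Kv7.4-expressing cells alongside. If you also want a Kv7.5 reference, it may need Kv7.3 to express adequately.

5. Record voltage together with calcium. Kv7 rescue should repolarize the cells as the transients end, and it should fade as you deepen the block. If retigabine still works once you have verified that almost no Kv7 current remains, investigate other targets, starting with calcium channels.

Not every lab sees the same behavior, so let your own recordings decide. The evidence for current rescue comes from transfected heteromers at −20 mV and does not rule out additional actions in airway cells.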